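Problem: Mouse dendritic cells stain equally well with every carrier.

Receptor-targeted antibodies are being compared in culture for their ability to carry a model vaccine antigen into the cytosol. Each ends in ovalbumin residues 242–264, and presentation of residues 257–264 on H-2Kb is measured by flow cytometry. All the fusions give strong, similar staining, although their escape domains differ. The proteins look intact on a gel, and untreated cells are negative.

Likely cause: Residue 264 is the epitope's C-terminal anchor. A fusion ending there may load surface class I without uptake, hiding differences between carriers. An intact protein does not rule this out.

Check: Incubate cells with about 4 µM fusion for 3 hours at 4 °C. Staining under these conditions points to external loading.

Fix: Rebuild the fusions so that a proteasomal cut is required. Retain the upstream residues and continue the native sequence to about 277–280. Avoid tails shorter than seven residues, which may stop external loading yet fail to be processed. This guidance comes from one human HLA epitope, so screen several lengths for H-2Kb. Select the one that stains best after 18 hours at 37 °C while remaining negative in the cold.

Confirm: Look for background staining on receptor-negative H-2Kb cells and substantial loss in TAP-deficient cells. Include an escape-deficient carrier, particularly because dendritic cells can cross-present antigen unaided. Proteasome, ERAAP or ER export inhibitors should suppress T cell interferon-gamma while sparing responses to pulsed peptide.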